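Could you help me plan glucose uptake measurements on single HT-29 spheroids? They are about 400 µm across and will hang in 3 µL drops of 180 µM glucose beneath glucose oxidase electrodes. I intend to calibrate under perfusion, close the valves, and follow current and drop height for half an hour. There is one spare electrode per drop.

Coat the spare with enzyme-free hydrogel and include spheroid-free drops. Your sensors read hydrogen peroxide, which may accumulate behind closed valves and mask uptake. If the spare reads little and evaporation-adjusted blanks are accurate, calibrate directly.

If peroxide is appreciable, extend recording to several hours and measure its decay constant, kP, in stationary peroxide solution. Scale baseline-subtracted current by V(t)/V0 for evaporation, then fit a·exp(−kP·t) + c·exp(−kt). Subtract enzyme consumption, approximately slope/(Faraday's constant × V0), from k to get the spheroid's uptake constant. This estimate remains unvalidated, so also assay the leftover glucose.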